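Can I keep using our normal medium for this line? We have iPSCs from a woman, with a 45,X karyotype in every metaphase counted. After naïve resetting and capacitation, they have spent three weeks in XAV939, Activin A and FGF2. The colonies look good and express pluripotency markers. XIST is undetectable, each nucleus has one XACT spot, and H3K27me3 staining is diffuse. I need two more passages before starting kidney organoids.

Yes, carry on. Missing XIST and H3K27me3 domains would be worrying in XX cells that had just silenced a chromosome during capacitation. In those cells, your medium is associated with quicker loss of that silencing, and E8 would be the better choice.

Your cells are 45,X, so they have no second X to inactivate or erode. A single XACT spot with neither domain is the expected picture for one active X. Complete the two passages in your current medium, keep your ordinary quality checks, and start the organoids on schedule.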